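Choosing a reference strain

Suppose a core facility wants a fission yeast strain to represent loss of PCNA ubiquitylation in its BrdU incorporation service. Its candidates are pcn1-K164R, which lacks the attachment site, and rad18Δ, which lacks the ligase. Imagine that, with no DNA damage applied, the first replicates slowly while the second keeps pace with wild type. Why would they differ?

In undamaged fission yeast, K164R slows bulk synthesis and reduces DNA-bound polymerase ε, most likely because the substitution compromises PCNA itself. Rad18 loss does neither. Instead, late regions lag, loaded PCNA declines and single-stranded gaps increase. Since findings vary among laboratories, measure your phenotype in wild type, both single mutants and the double mutant. Ascribe to Rad18-dependent PCNA ubiquitylation only what the single mutants share, and only when the double is no worse than K164R. Where K164R and the double show an extra defect, choose rad18Δ as the reference.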